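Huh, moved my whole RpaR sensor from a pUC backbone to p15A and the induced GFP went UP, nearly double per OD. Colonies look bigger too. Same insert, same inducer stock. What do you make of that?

Most likely the pUC version was overloading the cells, quite possibly with RpaR itself, and p15A has relieved that. You've gone from hundreds of copies per cell to roughly 10 to 20, and the bigger colonies fit with a lower burden. More copies stop helping once expression capacity is limiting, and a large excess of a LuxR-family activator can both raise leak and depress induced output, perhaps by diverting resources from GFP.

The closely related possibility is that your pUC cultures contained lots of dark cells. A costly plasmid selects for cells that lose it or break the insert, and they add OD without adding GFP. That's especially plausible with ampicillin, which gets destroyed in the medium. Less likely, the new backbone has changed transcription into the insert, in which case I'd expect the uninduced signal to shift as well.

To tell these apart, grow three fresh transformants of each side by side, with and without inducer, and follow OD and GFP alongside a nonfluorescent control. Compare them at matched OD, since a difference in growth phase alone can move GFP per OD considerably. If you have a cytometer, look at the endpoint samples. Uniformly dimmer pUC cells with slow growth suggest burden, whereas a separate dark population suggests loss or mutation. Without one, plate the cultures with and without antibiotic, and compare the counts. Readthrough would be worth fixing with an upstream terminator only if the background has risen enough to bother you.

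Either way, I'd keep p15A. Run a full p-coumaroyl-HSL dose response before reusing your old calibration, because less RpaR is likely to mean less leak but a higher EC50. If fold induction is as good or better, sequence the plasmid, make a glycerol stock from an uninduced culture and carry on. Should you need more brightness later, try a stronger RBS on GFP before raising the copy number again. For more fold induction with plentiful inducer, compare a much weaker RBS on rpaR, such as B0033, with your current one. Check the induced signal too, since on p15A you may have little RpaR to spare.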